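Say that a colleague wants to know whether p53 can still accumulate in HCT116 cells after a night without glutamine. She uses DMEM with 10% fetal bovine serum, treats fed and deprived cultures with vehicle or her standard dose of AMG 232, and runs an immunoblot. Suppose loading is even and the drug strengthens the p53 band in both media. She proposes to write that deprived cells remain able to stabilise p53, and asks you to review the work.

Her reading is correct, and the experiment is enough to support it.

Carrying a standard dose into glutamine-free medium causes trouble when p53 is being induced through inhibition of RNA polymerase I. With CX-5461, the customary 1 µM neither lowers pre-rRNA nor raises p53 in deprived HCT116 cells, so a functional pathway can appear dead. That kind of experiment calls for a pre-rRNA measurement and a higher dose.

She, however, is using AMG 232, which inhibits MDM2 directly. The failure under glutamine deprivation lies upstream of MDM2, and inhibiting MDM2 still stabilises p53 in these cells. Her drug does not rely on a drop in pre-rRNA, so she has no reason to measure it or to change the concentration.

The design also has the comparison it needs, since each treated culture sits beside a vehicle culture in the same medium. She should keep the figure as it is and write that glutamine-deprived HCT116 cells still stabilise p53 when MDM2 is inhibited.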